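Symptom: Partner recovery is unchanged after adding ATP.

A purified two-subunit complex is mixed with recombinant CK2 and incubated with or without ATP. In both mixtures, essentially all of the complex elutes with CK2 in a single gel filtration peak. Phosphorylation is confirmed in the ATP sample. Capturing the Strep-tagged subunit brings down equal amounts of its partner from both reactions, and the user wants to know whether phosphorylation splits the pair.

Calling this a false negative would throw away a sound result. A subunit pulldown hides remodeling when only a tiny share of complexes is bound to the kinase, and the kinase must then serve as bait. Here gel filtration shows that virtually every complex is bound, so losing half the partner would roughly halve its band.

Keep the Strep pulldown. Divide partner signal by tagged subunit signal across replicates, within the linear range of detection. If the ratio holds, report that phosphorylation causes no detectable dissociation under these conditions.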